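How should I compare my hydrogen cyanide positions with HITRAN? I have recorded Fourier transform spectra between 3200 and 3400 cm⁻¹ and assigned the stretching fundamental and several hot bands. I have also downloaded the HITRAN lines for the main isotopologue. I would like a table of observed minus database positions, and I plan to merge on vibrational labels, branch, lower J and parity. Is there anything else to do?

Best answer: A standard database can have wrong P/Q/R labels, and thus wrong upper J, on many lines whose positions, intensities and lower states are sound. Your merge would then pair different transitions.

Trace the parent list through the reference codes. Match HITRAN to it by exact lower state, wavenumber (within 0.005 cm⁻¹) and intensity (within twofold, under identical conventions), ignoring branch, upper J and upper parity. Where labels disagree, adopt the trusted upper level that reproduces E″ + ν. Then merge, without a wavenumber window. Evidence for this fault is narrow, so count the disagreements in your download.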